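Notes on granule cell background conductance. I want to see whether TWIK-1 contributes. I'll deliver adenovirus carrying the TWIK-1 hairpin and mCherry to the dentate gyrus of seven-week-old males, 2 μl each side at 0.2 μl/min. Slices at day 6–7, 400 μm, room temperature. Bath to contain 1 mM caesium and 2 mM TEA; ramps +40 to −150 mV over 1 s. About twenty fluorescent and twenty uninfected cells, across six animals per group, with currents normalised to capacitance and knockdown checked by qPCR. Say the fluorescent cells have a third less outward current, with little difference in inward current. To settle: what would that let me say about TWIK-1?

Your fluorescent cells differ from uninfected ones in carrying virus, mCherry and a hairpin, so the first question is whether that burden could produce the result. Injury or a poor seal usually adds leak in both directions, and a capacitance change rescales inward and outward density together. Neither readily removes a third of the outward current alone. Hairpin effects on another potassium channel remain possible, but would need to be substantial and selective, making them less likely than loss of the intended target.

From transcript to membrane, qPCR shows that message has fallen, while some existing protein may persist at day 6–7. Uninfected cells in the tissue will also dilute the measured knockdown. Both limit how quantitative you can be, but neither creates a false current reduction.

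From membrane to trace, caesium suppresses much of the inward potassium current, and an open potassium leak naturally passes more outward current in physiological solutions. Little inward difference therefore fits. However, 2 mM TEA leaves some voltage-gated current, so check that the difference current reverses near the potassium equilibrium potential and is present below the voltages that activate those channels.

I would read this as evidence that TWIK-1 contributes to the outward, caesium- and TEA-resistant potassium conductance of granule cells. A non-targeting hairpin virus should resemble your uninfected cells, and that control plus a second hairpin or rescue would secure the attribution. You couldn't say that TWIK-1 carries exactly a third of the resting conductance, or that it acts without a partner subunit.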